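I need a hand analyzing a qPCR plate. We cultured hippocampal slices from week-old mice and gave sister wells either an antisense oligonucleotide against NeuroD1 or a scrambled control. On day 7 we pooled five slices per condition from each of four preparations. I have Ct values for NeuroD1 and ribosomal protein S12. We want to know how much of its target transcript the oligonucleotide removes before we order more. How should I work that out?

Compare NeuroD1 in each treated pool directly with its scrambled sister pool from the same preparation. Ordinary relative quantification is right for this job.

Trouble with NeuroD1 in cultured slices arises when its mRNA stands in for granule cell production, because the transcript can remain near its initial level while production collapses. You are asking about the abundance of the transcript itself, which is exactly what your assay measures.

First check that both primer pairs amplify with close to 100% efficiency, that the controls without reverse transcriptase are clean, and that S12 is steady between conditions at equal RNA input. Average the technical replicates and subtract the S12 Ct from the NeuroD1 Ct to get ΔCt. Within each preparation, subtract the scrambled ΔCt from the treated ΔCt to get ΔΔCt. The percentage removed is 100 × (1 − 2^−ΔΔCt).

Take the mean and confidence interval of your four ΔΔCt values before converting to percentages. Report the result as NeuroD1 mRNA knockdown on day 7, and base your order on that.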